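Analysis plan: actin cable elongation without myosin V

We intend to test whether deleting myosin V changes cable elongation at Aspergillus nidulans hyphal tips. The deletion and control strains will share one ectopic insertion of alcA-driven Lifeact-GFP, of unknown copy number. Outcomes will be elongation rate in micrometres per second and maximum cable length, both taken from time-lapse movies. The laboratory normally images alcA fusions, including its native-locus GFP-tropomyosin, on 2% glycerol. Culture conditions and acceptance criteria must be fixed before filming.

**Rationale.** Probe expression will be settled before genotypes are compared. On glycerol, ectopic alcA-driven Lifeact can reach levels that stabilize cables, lengthening them and slowing them roughly sixfold. Sharing an insertion does not protect the comparison, because both strains could be reporting disturbed cables. Normal colony size will not count as validation, and tips do not always swell.

**Culture.** Both strains will be grown overnight at 28°C in minimal medium with 2% threonine plus 0.01% glucose. This combination expresses less probe than glycerol and is known to restore dynamics largely in SNT95. It is our starting point, since a different copy number or site may shift the best glucose level. Glucose will be pipetted from an accurate stock, because omission produces swelling and extra branches, and 0.1% or more all but removes the signal.

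**Acquisition.** Movies will last 30–60 s, with frames 100–200 ms apart. Out-of-focus cables will be excluded. Dimness alone will not disqualify a movie, as cables can remain visible with less than a tenth of the tip fluorescence seen on glycerol.

**Reference.** Control rates will be checked against the separate GFP-tropomyosin strain. That strain will stay on 2% glycerol, since the mixed medium gives it no clear cables. Somewhat longer Lifeact cables will be acceptable. We will not validate by double labelling, because excess Lifeact would stabilize the cables carrying both markers.

**Dose check.** We will compare glycerol with 2% threonine containing 0.005%, 0.01% or 0.02% glucose, recording brightness, rate and length.

**Decision.** Glycerol will be acceptable only if tips are normal and control rates match the reference at clearly different brightness levels. If cables remain slow or become invisible before they speed up, we will use a verified single-copy transformant or GFP-tropomyosin for both genotypes. If fainter cables are faster and shorter, we will compare genotypes in the faintest condition trackable in both.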